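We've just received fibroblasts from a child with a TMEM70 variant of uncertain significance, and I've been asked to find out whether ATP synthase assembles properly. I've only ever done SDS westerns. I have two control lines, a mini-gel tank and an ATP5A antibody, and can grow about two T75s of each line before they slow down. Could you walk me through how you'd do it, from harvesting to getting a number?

I'd run high-resolution clear-native PAGE, blot for ATP5A and compare intact Complex V (about 600 to 700 kDa) with free F1 (about 400 kDa). TMEM70 defects typically reduce the former and leave relatively more of the latter. Avoid blue-native here, because its Coomassie G-250 can detach F1 in some samples and mimic that defect. You'll need native gels that fit your tank, the buffers below, native markers and an SDHA antibody for loading.

1. Freeze backup cells, then harvest each flask separately at 80 to 90% confluence and similar passage. Wash in PBS and split each into two pellets, storing spares at −80°C. Practise on a control first, which should show little or no free F1.
2. Resuspend a pellet in 100 µl cold PBS with protease inhibitors and add 100 µl of 4 mg/ml digitonin. After 10 minutes on ice, add 1 ml PBS, spin at 10,000 g for 10 minutes at 4°C and wash once. This enriches mitochondria with little loss.
3. Resuspend in 30 µl of 750 mM aminocaproic acid, 50 mM Bis-Tris, pH 7.0, with 1% dodecyl maltoside (DDM). Leave on ice for 20 minutes, then spin cold at 20,000 g for 20 minutes.
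4. Assay the supernatant by BCA, then add one-tenth volume each of 50% glycerol and 0.1% Ponceau S. Never heat it or add SDS or Coomassie.
5. Load 15 µg on a 4 to 16% gel, including a control at 25, 50 and 100% to check linearity. Use 50 mM Tricine, 15 mM Bis-Tris, 0.05% sodium deoxycholate and 0.02% DDM at the cathode and 50 mM Bis-Tris-HCl at the anode, both near pH 7.0. Run cold at 100 V, then 150 V, keeping the front on the gel to retain free ATP5A.
6. Wet-transfer to PVDF overnight at 30 V in the cold. Fix in 8% acetic acid, rinse, block and probe for ATP5A, then SDHA.
7. From unsaturated images, calculate intact V/SDHA as a percentage of the control mean, and subcomplexes as a fraction of total ATP5A. Both are semi-quantitative. Aim for three separate extractions, covering both flasks.

If yield is poor, extract whole cells directly. A reproducible deficit against both controls supports an assembly defect, but attributing it to the variant takes rescue with wild-type TMEM70, so consider immortalising some cells now.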